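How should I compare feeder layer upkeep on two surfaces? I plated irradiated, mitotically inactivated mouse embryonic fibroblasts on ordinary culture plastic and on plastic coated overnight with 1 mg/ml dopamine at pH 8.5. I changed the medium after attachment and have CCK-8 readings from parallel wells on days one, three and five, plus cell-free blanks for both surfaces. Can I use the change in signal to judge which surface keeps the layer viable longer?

Yes, the usual reading works here. Subtract each surface's blank, then calculate 100 × later signal / day-one signal for that surface. Plot those percentages with the variation between independent platings. A steeper decline means poorer maintenance of the layer, through cell loss or reduced metabolic activity, and a live/dead stain and a look under the microscope will help tell which. Report the day-one values too, since they show how well each layer was established.

The situation that needs more care is a dividing culture on a substantial polydopamine-only coating. There, contact can improve early attachment while slowing proliferation, so the signal starts above the plastic control and slips below it over 24–72 hours even though each cell remains normally active. Not all groups see this, and anyone using growing cells should check with counts and EdU.

Your feeders were mitotically inactivated before plating. Neither group is multiplying, so a difference in division rate cannot open a gap between them. Go ahead and choose the surface that better sustains the signal.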